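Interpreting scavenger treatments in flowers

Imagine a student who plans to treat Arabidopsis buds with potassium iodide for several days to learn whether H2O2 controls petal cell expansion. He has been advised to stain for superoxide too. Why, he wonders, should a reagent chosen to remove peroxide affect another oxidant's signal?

The cause is unsettled. Repeated iodide raises the dihydroethidium superoxide signal in mature Arabidopsis petals, as seen in unquantified images with that dye alone. Peroxide might normally restrain superoxide production, or iodide might stress the tissue or alter dye uptake or oxidation. Other laboratories find reduced staining in ROS-overproducing mutant or pathogen-exposed roots.

The student should therefore compare both stains with mock controls, expecting brighter dihydroethidium. He should confirm that shift with nitroblue tetrazolium and report both changes, without crediting altered expansion to peroxide loss alone.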